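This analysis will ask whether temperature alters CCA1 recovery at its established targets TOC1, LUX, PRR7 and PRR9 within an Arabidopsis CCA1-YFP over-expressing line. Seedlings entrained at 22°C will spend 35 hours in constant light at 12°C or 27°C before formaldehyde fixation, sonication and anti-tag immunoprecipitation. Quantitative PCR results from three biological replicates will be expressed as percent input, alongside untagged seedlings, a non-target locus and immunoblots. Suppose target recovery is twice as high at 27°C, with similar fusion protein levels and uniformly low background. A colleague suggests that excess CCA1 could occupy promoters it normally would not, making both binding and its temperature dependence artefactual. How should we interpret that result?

The obvious reading is that CCA1 associates more with these promoters at 27°C than at 12°C in this line. Similar fusion protein levels argue against a simple difference in abundance, and low recovery from untagged seedlings and the non-target locus shows that the signal is specific.

Over-expression can push a transcription factor onto weak sites that it would normally leave empty. That would undo the reading if we were using these data to claim new targets, or if the excess were greater at one temperature. Neither applies. TOC1, LUX, PRR7 and PRR9 are already established CCA1 targets, and the same line, with similar amounts of protein, supplies both sides of the comparison. Indiscriminate binding should also raise the non-target signal, which stays low. If excess protein drove the genuine sites towards saturation, it would tend to compress a temperature difference rather than create one. Occupancy and the exact fold change could differ at native expression levels, but our question is posed within the over-expressing line.

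The straightforward reading therefore holds. Provided the three biological replicates agree, we will report that CCA1 recovery at these four targets is about twice as high at 27°C as at 12°C in the CCA1-YFP line, consistent with greater promoter association in the warmth without an increase in protein abundance.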